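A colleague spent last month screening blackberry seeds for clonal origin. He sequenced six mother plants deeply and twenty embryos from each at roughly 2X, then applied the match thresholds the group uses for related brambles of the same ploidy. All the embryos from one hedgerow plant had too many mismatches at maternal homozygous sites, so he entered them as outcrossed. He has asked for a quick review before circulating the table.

Mismatches come from background error as well as from fathers, and that error can depend strongly on genotype. Some plants would fail these thresholds against their own DNA, even with ploidy, coverage and kit matched to their relatives. The hedgerow entries should therefore read "unclassified" for now. He should sequence one to three independent libraries of that mother at 2X and score them identically. If they also score low, she needs her own cutoff, and embryos resembling them show no sign of paternal alleles. If they score normally, his reading is supported.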